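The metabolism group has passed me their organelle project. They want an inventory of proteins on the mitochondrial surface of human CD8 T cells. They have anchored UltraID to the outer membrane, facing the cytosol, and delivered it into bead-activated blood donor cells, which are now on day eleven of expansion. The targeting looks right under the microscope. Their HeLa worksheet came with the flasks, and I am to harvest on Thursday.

I need to begin on Wednesday evening. The usual HeLa pulse, 10 minutes with 50 µM biotin, can leave expanded primary T cells without detectable labeling. I'll give them 500 µM from an aqueous stock for 16 hours at 37°C, then wash well so that free biotin doesn't occupy the beads. They stay in their ordinary medium beforehand, because withholding biotin can stress them. These numbers aren't established for a membrane anchor, so I'll blot aliquots with and without added biotin, including a 2-hour sample, before submitting anything.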